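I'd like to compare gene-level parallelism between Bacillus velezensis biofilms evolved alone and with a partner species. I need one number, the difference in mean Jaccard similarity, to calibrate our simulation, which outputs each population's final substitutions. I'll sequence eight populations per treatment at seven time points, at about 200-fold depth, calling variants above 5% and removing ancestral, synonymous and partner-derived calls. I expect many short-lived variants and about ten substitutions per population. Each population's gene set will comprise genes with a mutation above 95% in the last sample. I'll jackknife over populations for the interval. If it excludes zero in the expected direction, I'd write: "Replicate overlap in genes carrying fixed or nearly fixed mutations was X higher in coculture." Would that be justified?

The target is the difference in mean pairwise Jaccard similarity between sets of final substitutions. A new mutation can be lost, remain polymorphic or approach fixation, and only the last outcome enters these sets. Short-lived variants therefore drop out, as they do from the simulation's output. Biofilms may also maintain coexisting lineages whose mutations never reach 95%. Omitting those would matter for a claim about all adaptation, but the sentence explicitly concerns fixed or nearly fixed mutations.

A qualifying mutation must next survive sequencing. At 200-fold depth, the sampling error near 95% is about 1.5 percentage points. Truly fixed mutations will almost always pass, and intermediate ones will fail, leaving ambiguity only among variants already close to fixation.

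Filtering then removes ancestral variants, which would otherwise create false overlap, and partner-derived calls, which would do so only in coculture. One route remains, however. Partner reads that map to a conserved gene can carry the reference base and dilute a real substitution below 95%, without producing a call to remove. This should be negligible for a distant partner but could matter for a close relative, and mapping against both genomes addresses it without new data.

The surviving mutations are then collapsed into genes. With about ten per population, empty sets are unlikely. Two ten-gene sets sharing two genes score 2/18, or 0.11, whereas sharing three gives 0.18, so individual values are coarse but usable. Different set sizes between treatments could shift the index, but that belongs to the quantity being calibrated, and the sentence attributes no mechanism.

Finally, each treatment's 28 pairs come from only eight independent populations. Deleting whole populations in the jackknife respects that dependence, although the interval will be approximate and may be wide.

The comparison should go ahead, with reads mapped against both genomes if that is not already done. If the interval excludes zero in the expected direction, the sentence is justified, with X reported as an absolute difference in mean Jaccard similarity alongside its interval.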